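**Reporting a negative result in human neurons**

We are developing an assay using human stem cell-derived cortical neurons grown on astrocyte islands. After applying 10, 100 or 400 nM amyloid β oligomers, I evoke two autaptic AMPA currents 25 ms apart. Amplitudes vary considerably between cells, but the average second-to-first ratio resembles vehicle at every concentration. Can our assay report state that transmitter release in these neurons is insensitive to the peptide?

Not yet. State that the ratio was unchanged and that altered release remains possible. Your readout passes through AMPA receptors, so an effect on them could offset an effect on vesicles.

The most useful addition is a vesicular pHluorin reporter or FM1-43 destaining, since both bypass the receptors. Compare each concentration with vehicle separately. In rodent tissue, small doses can stimulate release while larger ones can inhibit it, and your cells may have a different crossover point.

One candidate reason for a hidden increase is that oligomers leave receptors desensitized before the first stimulus, biasing the ratio upward. Treat that as tentative. It lacks replication, labs disagree about whether desensitization lowers the ratio in the first place, and you would need to verify it in human neurons.

For corroboration, put both groups in 100 µM cyclothiazide to prevent desensitization. Allow at least 10 minutes, record baseline pairs, add peptide or vehicle, and repeat 30 minutes later. Cyclothiazide can change release itself, so include equally timed recordings without it, and favor the optical result if the two diverge.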